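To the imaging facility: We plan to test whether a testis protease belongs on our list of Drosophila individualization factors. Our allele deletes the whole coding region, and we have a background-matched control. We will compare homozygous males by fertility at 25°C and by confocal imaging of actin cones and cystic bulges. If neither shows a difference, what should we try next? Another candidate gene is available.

Most people would suspect residual gene activity, but your complete deletion excludes that.

Our concern is that neither assay asks how often the process finishes. Cells can retain a healthy appearance after losing the ability to do something more exacting. Some drug-treated Leishmania parasites, for instance, keep out a death stain although their cultures mostly never regrow, because the stain reports only an intact membrane.

Your cones may be equally uninformative, as they can advance without enclosing spermatids or expelling cytoplasm. Meanwhile, any cysts that succeed keep the male fertile. Moving on could mean discarding a real contributor.

Fertility, coordinated cones and large bulges are together compatible with complete failure in about half of cysts, though how commonly this happens is unknown. So send us testes for transmission electron microscopy next, from several mutants and controls aged two to four days. We will select central cysts with an electron-dense major mitochondrial derivative, using controls to see how often unfinished cysts slip in. We will score failed enclosure, seen as several axonemes in shared cytoplasm, separately from cytoplasm retained by enclosed spermatids. Keep the gene on your list unless both fractions per male match controls within a margin that we agree in advance.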